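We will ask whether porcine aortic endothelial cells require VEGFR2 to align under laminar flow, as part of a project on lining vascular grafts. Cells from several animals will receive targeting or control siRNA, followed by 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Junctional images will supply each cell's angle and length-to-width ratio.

A quick verdict of "not required" could mistake a result specific to one medium for a property of these cells. In HUVECs, VEGFR2 siRNA leaves alignment and elongation untouched in EBM-2 but suppresses them in M199 at equal serum. Whether porcine aortic cells do likewise is not established, so we will check directly.

**Design.** Each animal's control and silenced cells will also be run in M199, with the same serum, shear and duration. Neither medium will contain growth supplements.

**Quality checks.** We will verify VEGFR2 depletion and continuous monolayers separately for each medium.

**Outcomes.** Angle and elongation will come from ellipses fitted to VE-cadherin borders, covering over 500 cells in five or more fields per channel.

**Primary test.** For each outcome, we will estimate the interaction between siRNA and medium, accounting for animal.

**Decision.** If the media agree, we will proceed in either and restrict our conclusion to these media at this shear, noting that a negative cannot exclude a role for residual receptor. If they disagree, we will report medium dependence and proceed in the one showing the defect.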